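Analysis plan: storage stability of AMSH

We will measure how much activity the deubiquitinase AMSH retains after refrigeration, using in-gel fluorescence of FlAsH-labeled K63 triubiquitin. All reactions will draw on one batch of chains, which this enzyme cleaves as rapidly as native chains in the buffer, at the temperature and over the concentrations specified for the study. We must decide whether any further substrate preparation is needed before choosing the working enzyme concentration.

We will titrate AMSH directly against the existing batch and select a concentration that gives linear early cleavage. FlAsH labeling does depress K63 triubiquitin cleavage by the USP54 catalytic domain, for which TAMRA–maleimide on the proximal ubiquitin's sole, C-terminal cysteine offers a serviceable alternative. Rebuilding is warranted, however, when labeled chains trail unlabeled ones under matched conditions, and ours already meet that test with AMSH. We will therefore retain the FlAsH chains and report each stored sample's initial rate as a fraction of the fresh enzyme's rate.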